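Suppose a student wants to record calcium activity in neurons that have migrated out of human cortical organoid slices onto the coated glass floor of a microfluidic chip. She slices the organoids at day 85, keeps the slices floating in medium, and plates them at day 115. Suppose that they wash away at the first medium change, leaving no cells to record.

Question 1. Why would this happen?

Experience shows that slices floated for days or weeks fail to attach, whereas fresh ones stick. Nobody knows why. Healing of the cut face and curling are two untested ideas.

Question 2. How can she get neurons to record?

She should leave the organoids whole until plating day, cut at 200–250 µm, allow 1–3 hours of incubator recovery, and plate.

Question 3. Won't the centres have died by then?

Often they have, but a cortical slice tends to shed its dead middle. The living ring attaches and sprouts, so she should plate it.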